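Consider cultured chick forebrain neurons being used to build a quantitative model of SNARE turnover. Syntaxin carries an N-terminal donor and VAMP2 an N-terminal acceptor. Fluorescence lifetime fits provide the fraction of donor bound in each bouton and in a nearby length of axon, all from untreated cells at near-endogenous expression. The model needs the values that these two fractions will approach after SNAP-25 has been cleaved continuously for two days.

Subtract the untreated shaft fraction from the untreated bouton fraction, because that difference approximates what will survive in boutons.

To see why, follow the two sources of signal. Fusion leaves cis complexes, which spread along the axonal membrane and contribute a fraction C everywhere. Active zones add a local fraction P, attributed to trans complexes. Provided that cis complexes have equilibrated and the shaft region has no docked vesicles,

shaft = C, and bouton = C + P.

Cleaving SNAP-25 stops the production of cis complexes while disassembly continues, so C approaches zero over a day or two. Setting P to zero as well would assume that FRET requires a complete ternary complex. It requires only proximity, and syntaxin and VAMP2 stay associated, probably as binary complexes. Therefore,

silenced shaft ≈ 0, and silenced bouton ≈ untreated bouton − untreated shaft.

Allow several points more for this pair, giving hotspots around 15% bound. The persistence of P is empirical and its mechanism inferred, so check its size in cleaved chick cultures. The result does not cover acute block or cleavage of a labelled partner.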